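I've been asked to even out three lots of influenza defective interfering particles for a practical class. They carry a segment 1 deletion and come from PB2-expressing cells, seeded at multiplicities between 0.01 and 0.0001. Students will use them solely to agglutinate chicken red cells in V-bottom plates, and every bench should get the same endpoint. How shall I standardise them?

Matching by titer comes to mind, and a titer can flatter a preparation whenever the real job demands something extra. For antiviral use, the extra is the interfering segment. These cells make it dispensable, so very low multiplicity can give normal titers with poor suppression, probably as particles lacking it multiply.

But my students only need red cells to clump. That depends on surface hemagglutinin, whichever RNAs are inside, so the assay measures the very function I want.

I'll run twofold dilutions of each lot with the class's red cells, read the endpoints, and dilute all three to the same hemagglutination titer.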